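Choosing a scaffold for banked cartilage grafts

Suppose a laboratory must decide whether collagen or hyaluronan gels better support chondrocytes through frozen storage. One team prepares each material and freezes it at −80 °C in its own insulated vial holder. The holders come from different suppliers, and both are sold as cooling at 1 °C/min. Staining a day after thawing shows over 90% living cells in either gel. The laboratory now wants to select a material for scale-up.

The materials can be ranked only once their cooling is known to match, since equally rated holders may differ around threefold in cooling time. Record temperature inside a medium-filled dummy vial in each loaded holder, about four times. Divide 30 °C by the minutes between −10 and −40 °C, and freeze both gels in a holder giving near 1 °C/min.

Early staining can conceal injury that takes days to emerge. Rank the gels on dead fraction, growth and secretion through 96 hours, each relative to its unfrozen control.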